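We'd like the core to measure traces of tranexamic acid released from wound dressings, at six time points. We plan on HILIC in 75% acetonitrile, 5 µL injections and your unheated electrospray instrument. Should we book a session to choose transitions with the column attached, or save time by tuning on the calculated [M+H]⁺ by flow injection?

Tuning on a calculated mass presumes that you know what the detection step makes. Such steps can combine ingredients into unplanned forms, much as PCR of two splice variants pairs long and short strands into extra gel bands. Here the drug combines with acetonitrile, depleting [M+H]⁺, so slight release could look like none.

Book the session, because flow injection can overstate the share of [M+H]⁺. On an unheated probe, more nebulizing gas and faster flow can leave almost nothing but [M+ACN+H]⁺, however healthy the total signal. We'll scan both ions at 0.1 mL/min and 1.5 L/min of gas. If strong drying leaves the adduct dominant, we'll quantify on 199.3 → 95.1. Its limit is roughly sixfold lower in plasma, but we'll need to verify it in your release medium.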